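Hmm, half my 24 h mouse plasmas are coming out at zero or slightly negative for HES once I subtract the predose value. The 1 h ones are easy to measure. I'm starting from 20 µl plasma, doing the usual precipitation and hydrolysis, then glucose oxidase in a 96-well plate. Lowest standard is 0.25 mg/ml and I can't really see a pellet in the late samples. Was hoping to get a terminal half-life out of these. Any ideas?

Your 24 h samples are probably below the quantification limit, so subtracting predose leaves only noise. Report them that way and exclude them from the half-life fit.

You may also be losing tiny pellets. Spike blank plasma at 0.025 to 0.5 mg/ml and compare with directly hydrolysed HES. If recovery is poor, precipitate overnight in the cold, spin at about 15,000 g for 20 minutes and aspirate carefully. Avoid glycogen carrier, which becomes glucose. If recovery is good but the signal weak, reduce the final volume and use a fluorometric glucose assay, though plasma background may still limit you.

The surest fix is sampling at 2, 4, 6, 8 and 12 h. You need at least three quantifiable terminal points, and without them I'd report only AUC to the last measurable sample.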